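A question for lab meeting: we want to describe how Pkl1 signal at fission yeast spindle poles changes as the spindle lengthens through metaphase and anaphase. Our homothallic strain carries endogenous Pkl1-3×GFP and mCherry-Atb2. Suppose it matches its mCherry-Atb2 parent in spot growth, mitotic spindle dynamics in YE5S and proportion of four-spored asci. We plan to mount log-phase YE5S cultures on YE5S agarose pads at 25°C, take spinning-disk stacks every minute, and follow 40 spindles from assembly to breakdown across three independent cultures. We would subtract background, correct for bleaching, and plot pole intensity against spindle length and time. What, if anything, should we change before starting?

The measurement depends on tagged Pkl1 going where the native motor goes, so I start with the fusion. Three GFPs could impair it, and normal growth says little because cells tolerate losing Pkl1. Normal spindle dynamics and four-spored asci add more reassurance, since they probe spindle behavior and two meiotic divisions. With expression from the endogenous locus too, I see no reason to rebuild the strain.

Next the cells go onto the pad. A homothallic strain could leave the mitotic cycle and mate, but that requires starvation, and these are log-phase cells staying on rich medium. Slow GFP maturation will leave some protein dark, though that fraction should change little during one mitosis.

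Inside the cell, Pkl1 can sit at a pole, associate with spindle microtubules or remain in the nucleoplasm. A region drawn around a pole collects some of each. As the nucleus elongates and divides, the nucleoplasmic contribution may change, so subtracting a cell-free background could create a trend unrelated to pole binding. The two poles will also share light at assembly, but they should be resolved through the metaphase and anaphase lengths of interest.

The light then has to reach the camera. Poles move in depth, which ordinary stacks spanning the cell accommodate. A stack every minute is a modest dose on a spinning disk and samples a roughly half-hour mitosis adequately. Some GFP will still bleach, and because elapsed time tracks spindle length, a correction fitted to the pole traces themselves could erase a real departure of Pkl1.

Finally, the intensities become curves. Length changes little during metaphase, but plotting against time as well keeps that period visible. Forty spindles from three cultures should show both the typical trajectory and its reproducibility.

I would start with the strain and imaging plan unchanged, and pin down two details of the analysis. I would take background locally, including the adjacent nucleoplasm, and estimate bleaching from whole-cell GFP signal in the same movies. I am fairly confident this will describe any substantial change at the poles faithfully.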